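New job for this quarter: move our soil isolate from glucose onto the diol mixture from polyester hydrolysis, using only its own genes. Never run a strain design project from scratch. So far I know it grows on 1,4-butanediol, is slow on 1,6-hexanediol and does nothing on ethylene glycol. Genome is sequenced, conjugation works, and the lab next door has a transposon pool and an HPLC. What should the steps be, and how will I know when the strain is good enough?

I'd use adaptive evolution, guided by the transposon pool.

1. Measure the hydrolysate's composition, then test each diol at 10, 30 and 100 mM, with and without glucose, to reveal toxicity.
2. Check for glyoxylate assimilation genes, especially glyoxylate carboligase. Ethylene glycol may only need these derepressed.
3. If the pool is in your isolate, screen each diol and glucose for required genes and enriched repressor mutants. On ethylene glycol, even the top hit may barely grow. If related diols or neighboring genes implicate a weaker repressor, build both single deletions and the double together, since each may block a different step. Keep the double only if it grows better.
4. Evolve three lines each on hexanediol and ethylene glycol for 100 to 200 generations, tapering supplemental butanediol.
5. Sequence the winners and combine useful mutations. If glycol use stalls, overexpress the native pathway.

Agree on targets now. I'd suggest half the glucose growth rate and over 90% of each diol consumed within 48 h in real hydrolysate, stable for 50 generations. Check by HPLC for accumulating glycolate and adipate, since disappearance doesn't prove assimilation.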